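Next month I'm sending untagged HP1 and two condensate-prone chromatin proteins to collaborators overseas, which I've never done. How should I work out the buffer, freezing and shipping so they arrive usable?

I'd send small, flash-frozen aliquots on dry ice, in buffers that keep each protein from condensing. For HP1, start with 20 mM HEPES pH 7.5, 200 to 300 mM KCl, 10% glycerol and 1 mM TCEP. For the other two, try 500 mM salt, unless you know salt promotes their condensation. Ask what your collaborators' assays tolerate, and concentrate enough to allow for dilution.

Rehearse now by freezing 20 µL aliquots in liquid nitrogen, leaving them on dry ice for several days, then thawing and spinning. Compare soluble concentration, size exclusion profile and activity with unfrozen protein. If one suffers, lower its concentration or raise the salt. If it still condenses, test 100 to 500 mM pH-adjusted arginine in a fresh aliquot, since it dissolves some condensates that resist salt. If freezing itself is the problem, test 50% glycerol at −20 °C or shipping on cold packs.

Use gasketed screw-cap tubes inside sealed barrier bags, because CO2 can acidify samples. Pack about 10 kg of dry ice in a vented insulated box, labelled UN1845, and use a courier that replenishes it. Involve your shipping office now for import permits, customs and any transfer agreement, and send on a Monday.

Keep half of each batch, and include spare buffer, concentrations and a gel image. Ask them to leave the tubes at −80 °C for a few days so CO2 disperses, then thaw quickly and check for cloudiness before spinning, which would pellet any condensed protein.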